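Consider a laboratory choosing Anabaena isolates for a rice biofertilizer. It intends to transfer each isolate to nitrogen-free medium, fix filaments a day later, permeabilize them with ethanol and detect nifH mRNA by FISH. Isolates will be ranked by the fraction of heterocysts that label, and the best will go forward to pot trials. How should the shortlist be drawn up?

A ranking based on one harvest risks rejecting good isolates. In ethanol-permeabilized Anabaena PCC 7120, heterocysts label for cox2 until about 20 hours after nitrogen removal, are blank at 24, and label again at 48, even when they look fully mature. My own view is that the developing envelope shuts the probes out. Whether nifH in a given isolate shows such a gap, and when, has to be established in a pilot.

Sample one culture of each isolate at about 16, 24 and 48 hours, continuing past any blank. Prepare all samples identically and divide each among a nifH probe, a ribosomal RNA probe and no probe. Stage cells by reduced chlorophyll fluorescence and envelope thickness, so that late positives are not written off as proheterocysts.

Wherever the ribosomal probe labels vegetative cells but misses heterocysts, exclude that time from the ranking, and add sampling times if needed. Confirm apparent losses of nifH expression by RT-qPCR. Draw up the shortlist from mature heterocysts scored at times when each isolate demonstrably admits probe.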